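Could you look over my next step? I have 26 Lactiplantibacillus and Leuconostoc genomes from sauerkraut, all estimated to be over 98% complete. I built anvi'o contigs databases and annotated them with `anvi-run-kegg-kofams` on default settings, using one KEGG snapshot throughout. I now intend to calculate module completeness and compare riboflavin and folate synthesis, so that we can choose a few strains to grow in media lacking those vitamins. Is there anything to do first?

You can go straight to the calculation. KO lists need cleaning first when the annotator has accepted arbitrary matches to KOfam profiles that have no bit score threshold. MicrobeAnnotator v2.05 does this, which makes modules look fuller than they are. Your calls came from anvi'o on its defaults, which skips those profiles, so there is nothing of that kind to remove. It has also already recovered near misses where all of a protein's qualifying hits agreed on one KO.

Here is the plan.

1. List the 26 databases in an external genomes file and run `anvi-estimate-metabolism` with the same KEGG snapshot.

2. Export the completeness matrix and compare the riboflavin and folate modules, using the same completeness measure for every strain.

3. Where promising strains differ by one step, look at that gene and its neighbors, as you would for any call that decides a choice.

4. Take your candidates into the growth tests, along with a strain predicted to need each vitamin.

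Record the anvi'o version, its settings, and the snapshot for your methods section.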